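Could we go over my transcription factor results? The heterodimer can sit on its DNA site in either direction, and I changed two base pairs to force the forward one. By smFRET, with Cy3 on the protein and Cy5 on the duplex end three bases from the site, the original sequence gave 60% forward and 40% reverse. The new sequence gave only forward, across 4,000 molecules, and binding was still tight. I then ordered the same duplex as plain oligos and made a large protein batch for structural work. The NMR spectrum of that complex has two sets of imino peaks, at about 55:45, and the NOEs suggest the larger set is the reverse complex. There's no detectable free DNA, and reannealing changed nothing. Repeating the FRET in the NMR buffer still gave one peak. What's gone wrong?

My best bet is that Cy5 is destabilizing the reverse complex or stabilizing the forward one, and your two substitutions don't fix the orientation by themselves. Cyanine dyes stack on duplex ends and can contact a protein three bases away, meeting a different surface in each orientation. Dye and substitutions together can then erase a peak, while binding stays tight through the forward complex. Your NMR sample has no dyes, and you've already made buffer, free DNA and misannealing unlikely. The original 60:40 could be biased too, since two peaks show only that both orientations survived labeling on that sequence.

The most direct test is an imino spectrum of unlabeled protein on the Cy5 version of the new duplex, which should collapse toward the forward set. Ideally, compare the original sequence with and without Cy5 too, as dye and sequence effects need not be additive. As a further check, repeat the FRET on both sequences with Cy5 moved to the other end or about 8–10 base pairs from the site, choosing a position that clears the protein in both orientations and still gives distinct efficiencies. If the reverse population returns, the old labeling was responsible. If your FRET duplex had a tether extension or biotin, test that difference too.

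Next, FRET may be missing the reverse complex because its dyes are quenched or its signal is discarded as donor-only. Seeing both states originally makes this less likely, but you can check today by reanalyzing without the selection filters, using direct acceptor excitation data if you have them.

The other candidate is the protein, through Cy3, the labeling mutations or a difference between batches. Check the new batch by intact mass and for a 1:1 subunit ratio, then label some for FRET if it has the labeling site. Two peaks on the existing Cy5 duplex would implicate the batch. If neither that nor moving Cy5 changes anything, move Cy3.

For now, trust the NMR that the unlabeled complex is a mixture, and hold back the big batch. Screen new half-site and flanking substitutions as plain duplexes by 1D imino NMR at around 50–100 µM. Reaching 95% forward takes only about 2 kcal/mol, which also explains how a dye could do it. If no sequence achieves that, consider a protein–DNA disulfide tether to trap the forward orientation.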